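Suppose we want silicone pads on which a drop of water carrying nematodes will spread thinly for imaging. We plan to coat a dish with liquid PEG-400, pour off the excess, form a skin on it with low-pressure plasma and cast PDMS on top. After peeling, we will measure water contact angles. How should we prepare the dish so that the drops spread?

Pouring isn't enough. On briefly drained PEG deeper than about 50 μm, plasma makes an incomplete skin, and your pad repels water like bare silicone. So tilt the dish, opening downward, under vacuum for an hour. Weigh what remains: you want at most 3.4 mg per square centimeter, or about 30 μm. Does draining let the skin rest on the floor, or does it remove gas or water? That is unsettled, but it works either way. Drain first, then deposit about 200 nm of ethylene plasma polymer between two argon treatments, and cast.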